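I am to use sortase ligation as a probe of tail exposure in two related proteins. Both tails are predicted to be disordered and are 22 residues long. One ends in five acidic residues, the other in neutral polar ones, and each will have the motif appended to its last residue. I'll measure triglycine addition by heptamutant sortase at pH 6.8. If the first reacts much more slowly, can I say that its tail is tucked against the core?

This assay reads a rate as accessibility, while the sequence beside the reacting site also varies. An enzyme can respond to those flanking residues in their own right, so two equally exposed sites needn't react equally fast.

My first protein has an acidic cluster immediately before its motif. That alone can make sortase ligation sluggish and partial in a fully disordered tail, perhaps by impeding the leucine's entry into the enzyme's pocket. The bias runs in exactly the direction that I would call burial. I could end up reporting a contact with the core that doesn't exist.

So that result would not support the claim, and I need to move the motif off the cluster. I'll give both proteins the same spacer. One glycine should bring an exposed acidic tail above 90% within four hours, but needn't erase the rate difference. Ten glycine and serine residues should give completion within 30 minutes, but could also lift the motif clear of a real contact, so rescue wouldn't distinguish the explanations.

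I'll therefore use one glycine, and make matching free tail peptides as references without a core. I'll run each at 50 µM with 10 µM enzyme and 10 mM triglycine at room temperature, measuring masses every half hour for four hours. I will only pursue burial if a protein lags behind its own peptide.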